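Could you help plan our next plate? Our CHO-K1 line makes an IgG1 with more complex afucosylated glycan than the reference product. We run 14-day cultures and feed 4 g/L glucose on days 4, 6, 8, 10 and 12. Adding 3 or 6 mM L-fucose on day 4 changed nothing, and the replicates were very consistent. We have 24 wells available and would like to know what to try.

Keep fucose, because it can fail as a small bolus and still work as a share of the feed. At all five feeds, substitute it for 0, 8, 17, 33 or 67% of the 4 g/L glucose, by mass, in triplicate. Reduce the share if glucose runs out. Compare total afucosylated minus high-mannose glycans, and choose the lowest share that suffices, since high ones can cost about a fifth of your titer.

This does not succeed in every lab, and dose or timing may explain the gain. Use your nine remaining wells to check the top three fucose schedules with glucose unreduced.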